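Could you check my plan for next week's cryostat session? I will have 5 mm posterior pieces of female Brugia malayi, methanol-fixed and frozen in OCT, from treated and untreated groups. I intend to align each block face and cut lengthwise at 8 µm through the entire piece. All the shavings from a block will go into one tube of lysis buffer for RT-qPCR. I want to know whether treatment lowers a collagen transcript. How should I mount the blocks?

Mount them just as you propose. Re-embedding onto flattened OCT is useful when you need intact longitudinal sections of these thin worms, where bench experience shows that it makes them easier to get. Your shavings all go into one tube of lysis buffer. A slanted or torn slice delivers its RNA to that tube just as a perfect one does, so neither the worm's angle nor its support in the block affects your measurement. Align the original block, cut through the whole piece, and extract the pooled shavings as usual.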